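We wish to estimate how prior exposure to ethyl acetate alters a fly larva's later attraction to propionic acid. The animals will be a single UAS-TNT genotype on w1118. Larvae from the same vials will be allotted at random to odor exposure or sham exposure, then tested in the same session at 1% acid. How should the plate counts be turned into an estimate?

Each plate yields O larvae in the odor zone and S in the solvent zone, giving a preference P = (O − S)/(O + S). Assume, for simplicity, that the influences on its mean add together:

Mean P = baseline + strain + background + batch + treatment.

Subtracting one group's mean from another's removes only the terms they share. In a silencing experiment the groups have different genotypes, so strain and background terms may survive and pass for treatment. Indeed, backcrossed controls can show reduced attraction at 1% propionic acid. This is why such experiments need a dose that attracts the controls, and comparisons with both the driverless active silencer and the driver with inactive silencer.

Here there is one genotype, so the strain and background terms are equal. Shared vials and a shared session equalize the batch term, while random allotment leaves individual differences to chance. Therefore:

Expected (exposed mean − sham mean) = effect of exposure.

Take that direct difference, with a confidence interval based on replicate plates, as the effect of prior exposure for this genotype and dose.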